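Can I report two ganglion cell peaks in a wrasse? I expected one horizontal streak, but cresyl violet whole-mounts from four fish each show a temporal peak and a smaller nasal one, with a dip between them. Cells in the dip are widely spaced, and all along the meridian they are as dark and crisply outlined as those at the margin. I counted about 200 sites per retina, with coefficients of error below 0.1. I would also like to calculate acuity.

Yes, report both peaks. The time to distrust an interrupted streak is when leftover vitreous has weakened the stain along the meridian. Crowded cells then fade from view, creating false gaps and a depressed peak even though the margins look fine. Your description rules that out, because the meridional cells are as strongly stained as the marginal ones. Dark cells with room between them are what real low density looks like, and the layout repeats across your fish. You have no reason to prepare more retinas.

Finish in the normal way. Resample the temporal peak at half your grid size to obtain the maximum density D in cells/mm². Multiply the lens radius in millimetres by 2.55 to get focal length f, and take a = arctan(1/f) in degrees. Acuity is then √D/(2a) cycles/degree.

If you could not tell displaced amacrine cells from ganglion cells, leave them in and say so, since a blanket correction tends to understate the peak. Present the result as an anatomical estimate, bearing in mind that behavioural values are usually lower.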